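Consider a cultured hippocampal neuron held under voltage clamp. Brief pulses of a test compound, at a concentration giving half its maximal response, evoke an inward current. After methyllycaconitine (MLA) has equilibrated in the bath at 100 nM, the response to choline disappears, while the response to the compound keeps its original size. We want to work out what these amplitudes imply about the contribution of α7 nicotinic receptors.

A competitor occupying fraction f leaves 1 − f of receptors free, multiplying the required agonist concentration by 1/(1 − f). Systemic MLA may occupy only a sixth of brain α7, giving an uninformative 1.2-fold shift. Reports are mixed, so for animal work, measure occupancy and choose a nearly saturating blocker such as NS-6740.

Here, however, the bath delivers MLA directly, far above its low-nanomolar dissociation constant. Thus f approaches one, and α7 currents should collapse, as choline's did. Read the result as usual: α7 carries little or none of the compound's current.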